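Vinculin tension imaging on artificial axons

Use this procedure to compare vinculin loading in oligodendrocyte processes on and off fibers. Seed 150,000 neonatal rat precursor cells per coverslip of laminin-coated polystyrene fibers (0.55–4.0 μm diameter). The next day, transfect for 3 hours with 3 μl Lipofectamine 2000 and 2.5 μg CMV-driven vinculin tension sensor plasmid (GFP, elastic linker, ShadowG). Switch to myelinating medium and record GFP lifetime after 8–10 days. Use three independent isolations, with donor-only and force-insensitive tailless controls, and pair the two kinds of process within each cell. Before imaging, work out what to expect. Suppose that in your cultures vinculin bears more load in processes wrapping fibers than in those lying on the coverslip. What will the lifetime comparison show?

Load stretches the linker, separates GFP from ShadowG and reduces FRET, which lengthens GFP lifetime. As a rough estimate, a five-point fall in FRET efficiency on a 2.5 ns donor adds 0.13 ns.

Polystyrene's high refractive index works against this by shortening nearby GFP lifetimes. However, your comparison processes lie on glass, so the relevant contrast is about 1.59 against 1.52. I'd expect a difference of some tens of picoseconds, which your donor-only and tailless controls will measure at both locations.

Sensor expression could alter differentiation or outgrowth, but paired processes share the same cell and expression history. It would have to erase the loading difference selectively, which is unlikely in moderately expressing cells that still wrap fibers. Expression will also fade over 8–10 days, but differentiating cells divide perhaps only once or twice more, so some should remain bright enough, and lifetime is largely independent of concentration.

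You should see a longer GFP lifetime, meaning lower FRET, in wrapping processes than in the same cell's coverslip processes, plausibly by roughly 0.05–0.2 ns. The controls should show little difference between locations, and any offset they do show should be corrected for before you attribute the shift to load.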